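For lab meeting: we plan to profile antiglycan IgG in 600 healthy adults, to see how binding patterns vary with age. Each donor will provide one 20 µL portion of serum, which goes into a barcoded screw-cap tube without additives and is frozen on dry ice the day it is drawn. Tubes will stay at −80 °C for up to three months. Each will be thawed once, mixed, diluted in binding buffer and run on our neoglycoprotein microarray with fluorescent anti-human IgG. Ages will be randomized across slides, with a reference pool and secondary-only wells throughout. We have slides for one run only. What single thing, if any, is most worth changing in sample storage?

Our signal is fluorescence from IgG retained on each glycan spot. Storage could mislead us by destroying binding activity, changing antibody concentration or creating sticky aggregates, and it would be most damaging if any of those tracked donor age.

We can start with loss of activity. IgG in whole serum is stable at −80 °C for far longer than three months, so even if older donors happen to be recruited later, storage time should not create an age trend. One thaw causes little damage or aggregation, and serum's abundant protein protects against both freezing stress and adsorption to the tube. We therefore gain nothing useful from glycerol or a preservative, and splitting the sample would only increase handling losses when we have a single run.

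Next we have the small volume. Losing a few microlitres from 20 would matter, but sealed screw-cap tubes at −80 °C should lose very little water over this period. Freezing does create concentration gradients, which our mixing step removes. Carbon dioxide from dry ice can enter tubes and lower the pH on thawing, but the exposure is brief, serum is buffered, IgG tolerates modest pH shifts, and we dilute into binding buffer before measuring anything.

That leaves differences arising on the array that we might mistake for differences between sera. Randomizing ages keeps slide effects from masquerading as age effects, the reference pool tracks variation between slides, and secondary-only wells reveal direct binding by the detection antibody. Barcodes limit the chance of mix-ups among 600 tubes.

Having only one run raises the cost of a mistake, but none of these routes gives us a credible storage artefact. The risk is low enough that we should change nothing in sample storage and go ahead as planned.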